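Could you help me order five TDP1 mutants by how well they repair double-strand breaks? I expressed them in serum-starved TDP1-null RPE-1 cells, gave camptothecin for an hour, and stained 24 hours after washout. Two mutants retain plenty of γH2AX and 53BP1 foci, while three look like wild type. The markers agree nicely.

Foci form when a cell signals a break, and your two markers share that signaling pathway. In some mutants both can fade while the DNA stays broken, so one of your three clean lines could be the worst.

Run neutral comets on all five, plus wild type and empty vector, before treatment, at washout and at 24 hours. Rank by the 24-hour mean tail moment minus its vehicle control, using at least three independent experiments. Until those tails return toward baseline, say only that the three mutants clear their foci.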